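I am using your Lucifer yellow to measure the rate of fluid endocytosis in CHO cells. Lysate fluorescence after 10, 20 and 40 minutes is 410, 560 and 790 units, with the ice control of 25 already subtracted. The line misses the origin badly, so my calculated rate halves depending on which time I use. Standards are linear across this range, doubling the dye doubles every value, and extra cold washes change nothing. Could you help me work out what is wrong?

Your assay is probably fine: this is the curve expected from recycling. Early endosomes fill within minutes and return much of their dye to the medium, while the remainder accumulates more slowly in lysosomes. Your checks argue against surface binding and saturation.

Dividing by time mixes these two phases, so measure the one you need:

- For net accumulation, fit a slope without forcing it through zero. Yours is about 12.5 units/min, though still flattening, so add 60 and 90 minutes.
- For internalization rate, take the initial slope at 1, 2, 3 and 5 minutes, using prewarmed dye and an ice-cold stop.

To confirm, load for 10 minutes, wash cold, and chase in dye-free medium for 15 minutes. Dye should reappear in the medium at 37°C but hardly at all on ice.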